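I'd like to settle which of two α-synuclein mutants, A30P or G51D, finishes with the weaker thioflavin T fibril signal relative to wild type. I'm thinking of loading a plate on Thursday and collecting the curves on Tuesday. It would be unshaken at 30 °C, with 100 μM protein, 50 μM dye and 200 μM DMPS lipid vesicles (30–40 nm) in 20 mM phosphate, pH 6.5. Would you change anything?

Keep the reader for 400 h, about 17 days. On Tuesday both mutants will look weak. In this mixture, however, G51D lies flat for about a week and reaches roughly 50 or more times the wild-type signal by 400 h, while A30P remains below wild type.

Run sealed triplicates with and without lipid, adding the E46K mutant as a separate late-rising control. Try a gain that holds wild type under 1% of range, and read every 20 minutes. If nothing climbs late, troubleshoot and repeat. Where a curve does climb, check well volume, protein integrity and fibril presence, then confirm with another protein preparation.

*"Do we actually know what makes it take off after sitting there all week?"*

No, the trigger is unresolved. The rise reflects continuing aggregation, and wells without lipid stay flat. Different dye binding might account for some of the brightness, so measure leftover soluble protein if you want yield. You can rank the signals without knowing the mechanism, so book the 17 days.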